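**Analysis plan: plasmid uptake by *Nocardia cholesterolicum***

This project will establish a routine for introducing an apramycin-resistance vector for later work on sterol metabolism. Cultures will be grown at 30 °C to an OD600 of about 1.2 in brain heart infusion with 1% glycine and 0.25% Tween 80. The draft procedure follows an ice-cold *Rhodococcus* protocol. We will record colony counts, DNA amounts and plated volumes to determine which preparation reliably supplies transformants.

The primary comparison will be wash temperature. Cold washing can leave this species clumped and poorly transformable, so optimizing the pulse within the draft procedure could miss the larger obstacle.

Each independent culture will be halved before chilling and assigned to ice-cold or room-temperature washes, comprising three in water and one in 10% glycerol. Final suspensions will be scored microscopically for clumping, matched in density and iced for equal times. Aliquots of 40 µL will receive 5 µg of vector in 1 mm cuvettes at 1.25 kV, 25 µF and 100 Ω. After two hours of recovery, cells will be selected on 50 µg/mL apramycin for three to five days.

Efficiency will equal colonies/(5 µg × fraction plated) and will be compared within each culture. No-DNA plates must be blank. Resistant colonies that test negative by PCR will be retested. Survival will be descriptive only, since aggregates count as single colonies.

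Room-temperature washing will be adopted if its advantage recurs across cultures. Existing evidence is thin, so we assume neither an effect size nor a causal role for clumping.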